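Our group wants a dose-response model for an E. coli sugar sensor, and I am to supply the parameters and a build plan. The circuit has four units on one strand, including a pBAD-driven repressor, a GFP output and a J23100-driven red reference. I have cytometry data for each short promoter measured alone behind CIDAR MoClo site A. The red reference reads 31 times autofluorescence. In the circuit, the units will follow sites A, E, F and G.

The usual approach is to put the single-promoter measurements straight into the model, but that assumes a promoter keeps its strength when its junction changes. RNA polymerase contacts DNA upstream of the -35 box, including the four-base scar. J23100 can lose more than tenfold behind E, while pBAD is especially vulnerable behind F, so no common correction will work.

For brightness B times autofluorescence, an f-fold drop leaves 1 + (B - 1)/f. Allowing tenfold, my reference would fall to four times background. A similar change in repressor expression could spoil the switching.

Only one unit can keep A, and spacers designed to be neutral are unreliable. I'll consider insulating every promoter, since even an apparently insensitive one can benefit in a circuit.

1. I'll measure each promoter with a fluorescent reporter behind every junction it might occupy, taking its working site A level as the target.
2. In its worst context, I'll insert 36 random bases between scar and promoter. This takes inverse PCR with two 5'-phosphorylated primers, each extended by 18 degenerate bases, then DpnI digestion and blunt ligation.
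3. I'll measure about two 96-well plates per library by flow cytometry and compare geometric means with the target. Regulated promoters get tested induced and uninduced, with their regulator present.
4. I'll retest and sequence the closest matches. If none match, I'll change the promoter or ribosome binding site.
5. I'll treat each spacer and promoter as one part, giving repeated promoters different spacers to limit recombination.
6. I'll change junctions or reorder units to confirm that expression and induction ratios stay near target.

The evidence covers only a few promoters on E. coli plasmids, and polymerase can reach past 36 bases. I'll therefore take parameters from the insulated parts and measure the finished circuit before anyone schedules experiments around the model.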